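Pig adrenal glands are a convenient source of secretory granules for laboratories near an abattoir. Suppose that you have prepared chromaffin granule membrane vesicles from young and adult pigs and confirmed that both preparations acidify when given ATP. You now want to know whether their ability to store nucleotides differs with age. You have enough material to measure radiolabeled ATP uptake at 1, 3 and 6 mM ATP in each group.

The natural design uses one buffer throughout, but that gives each ATP concentration a different degree of activation. Chloride stimulates uptake up to an optimum and inhibits beyond it, and more ATP moves that optimum higher. In bovine vesicles it lies near 5 mM at 1 mM ATP and around 10 to 20 mM at 4 to 8 mM ATP. The mechanism is unsettled, and the porcine values must be established directly.

Begin by stabilizing each ATP concentration with creatine kinase and creatine phosphate. Pyruvate kinase is a poor substitute, as its substrate, phosphoenolpyruvate, removes half the activity at only about 20 µM.

Next, inspect the salts. Sulfate and phosphate each cost about half the uptake at 3 mM, while bromide behaves as a more potent chloride. Magnesium acetate is suitable, at 5 mM for 1 mM ATP, and gluconate or acetate can keep total salt constant.

The decisive step is a separate chloride series for each age and ATP concentration. Use 0, 2, 5, 10, 15, 20, 30, 50 and 100 mM, and subtract a concanamycin blank from every point. Scale each curve to its maximum to see whether it moves rightward with ATP. Then fit the peak positions to optimal chloride = a + b × [ATP], using this relation only between 1 and 6 mM. Compare the ages by their unscaled peak rates per milligram of protein. If you also calculate a Km in a single buffer, state its chloride concentration.

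Two controls complete the work. First, follow oxonol V across the series. Expect most of the potential signal to remain even where high chloride has eliminated uptake, which excludes a failed driving force as the explanation. The remedy is less chloride, and converting the pH gradient into potential with ammonium will not help. Second, assay vesicles in potassium acetate with nigericin and no chloride. Considerable transport should continue, showing that chloride is only a regulator.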